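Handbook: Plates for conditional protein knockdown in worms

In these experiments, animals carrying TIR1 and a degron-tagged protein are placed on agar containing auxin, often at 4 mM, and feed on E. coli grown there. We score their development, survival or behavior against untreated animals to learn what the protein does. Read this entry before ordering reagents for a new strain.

1. Specify the auxin's chemical form and solvent, because preparations with the same active ion can behave differently.

2. Expect no lawn rescue from exchanging IAA for NAA in ethanol. At about 4 mM, both leave less food than K-NAA in water, which can confound knockdown with hunger.

3. Check this on plates seeded alike, because the supporting evidence is sparse.

4. Test your actual readout on both K-NAA and IAA, including solvent-matched plates and untagged worms. Results can diverge and neither auxin is always preferable, so marginal or negative findings remain provisional until you have tried both.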